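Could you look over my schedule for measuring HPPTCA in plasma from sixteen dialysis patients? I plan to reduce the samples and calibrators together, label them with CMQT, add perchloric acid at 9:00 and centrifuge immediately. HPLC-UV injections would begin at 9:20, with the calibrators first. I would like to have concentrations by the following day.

Your calibrators would reach the column only twenty minutes after the acid. In human plasma treated with CMQT, the HPPTCA peak needs about five hours from that point to reach full size, although cysteine barely shifts. Your curve would be too shallow, and patients injected later would read too high.

Keep the morning as planned up to 9:00, then leave all the tubes unspun at room temperature. Once developed, the peak is stable for 48 hours or more, so an overnight run is fine. Centrifuge at 14:00 and start the sequence then.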